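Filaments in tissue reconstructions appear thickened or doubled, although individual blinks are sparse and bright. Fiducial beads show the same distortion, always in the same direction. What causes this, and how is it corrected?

This is most likely sample drift, since it affects beads and filaments alike. Slow creep thickens structures, while a sudden jump doubles them.

Plot bead position against frame number. If the beads move together, subtract their averaged, smoothed trajectory from all localizations, correcting either side of a jump separately. Check that a bead left out of the correction collapses to one spot. If the filaments stay blurred, the tissue may be moving relative to the beads, so use cross-correlation on the tissue itself.

If the beads are stationary but distorted in single frames, suspect optics or vibration. Check for a cylindrical lens left in, bubbles in the oil, and fans or pumps.

Next time, use coated coverslips, clamp the sample, let it settle for 30 minutes, and engage the focus lock.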